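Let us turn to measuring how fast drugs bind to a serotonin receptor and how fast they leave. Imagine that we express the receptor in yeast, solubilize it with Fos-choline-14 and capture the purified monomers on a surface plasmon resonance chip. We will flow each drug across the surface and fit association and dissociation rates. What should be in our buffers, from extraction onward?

I would begin with Fos-choline-14 plus a small amount of CHAPS. A chip will capture inactive receptor perfectly well, and being monomeric is no assurance of function. Consider a relative of our protein, human melatonin receptor MT1, expressed in Pichia. In Fos-choline-14 alone it gives monomers with no ligand binding. The detergent could be pulling away lipids the receptor needs, or it could be getting in the ligand's way. Include 0.1% CHAPS and you get monomers that bind. Make the mixture rich in CHAPS, and you get oligomers or aggregates.

Relatives do not always share a taste in detergents, so we divide one batch of membranes three ways. All portions are extracted in 0.25% Fos-choline-14 and purified in 0.1%. The first receives no CHAPS, the second receives 0.1% throughout, and the third receives 1% for extraction and 0.5% for purification. Each gets cholesteryl hemisuccinate at about a tenth of its detergent weight.

We then run size exclusion and measure radioligand binding in the monomer fractions. Should all three be inactive, we try other detergents. Otherwise, we immobilize the preparation with the most binding-competent monomer.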